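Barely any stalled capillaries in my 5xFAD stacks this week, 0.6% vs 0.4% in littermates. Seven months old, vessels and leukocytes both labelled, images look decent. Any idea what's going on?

My best bet is the leukocyte label, if it's anti-Ly6G. That antibody can release stalled neutrophils within minutes, which would pull 5xFAD mice down from the expected 1.5 to 2% while barely changing littermates, who have few stalls to lose. Even a non-depleting labelling dose of about 0.1 mg/kg may do this, probably by weakening adhesion. The low-dose effect may not hold in every model or lab, so check it with the test below.

- If you used Ly6G or Gr-1, count stalls as stationary shadows in the plasma first and add antibody last, or switch to rhodamine 6G (0.1 ml of 1 mg/ml intravenously). Add Hoechst 33342 to distinguish nucleated leukocytes from platelets. Use untreated mice or wait a couple of weeks, since neutrophil depletion can follow larger doses.
- If you used only dyes, check anaesthesia next. Deep isoflurane dilates vessels and may mask the difference, so hold it at 1 to 1.5% with the mouse at 37°C, or image awake.
- Scoring can also lose stalls. Each segment needs to be visible for about five seconds, and plugged segments that fill poorly are easily skipped. Have someone rescore blind alongside an older stack.

The quickest test is to image two or three untreated 5xFAD mice with dextran alone, add your usual label, and repeat the same volumes 30 to 60 minutes later. A drop that doesn't occur with vehicle implicates the label. Count a few thousand segments per mouse, because at these rates 1,000 gives only four to six stalls. If counts start low, confirm genotype and plaque load with methoxy-X04.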